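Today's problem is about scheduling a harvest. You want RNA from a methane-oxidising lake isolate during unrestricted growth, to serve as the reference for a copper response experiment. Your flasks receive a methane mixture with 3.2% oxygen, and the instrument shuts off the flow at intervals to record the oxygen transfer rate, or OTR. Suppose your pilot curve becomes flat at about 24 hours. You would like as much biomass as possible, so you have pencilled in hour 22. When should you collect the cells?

Probably a good deal earlier. Hour 22 assumes that cells grow freely until just before the plateau, as they commonly do in air. With so little oxygen in the feed, you should expect a shoulder lasting several hours. Harvest there, and your reference RNA may already carry an oxygen limitation response, which would distort every copper comparison.

Why a shoulder? Transfer depends on the gap between saturated and actual dissolved oxygen, and saturation follows the headspace. Here the headspace loses a noticeable fraction of its oxygen at each closure, and more as respiration builds. That is a likely contributor, although it has not been isolated from the cells' own oxygen affinity.

So replot your pilot as ln(OTR) against time. Fit the early straight portion, find where the points begin falling consistently below the line, and harvest comfortably before that. If you need more material, pool extra flasks, since a larger fill brings the slowdown forward. Evidence on the shoulder's length is limited, so take the timing from your own curve.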